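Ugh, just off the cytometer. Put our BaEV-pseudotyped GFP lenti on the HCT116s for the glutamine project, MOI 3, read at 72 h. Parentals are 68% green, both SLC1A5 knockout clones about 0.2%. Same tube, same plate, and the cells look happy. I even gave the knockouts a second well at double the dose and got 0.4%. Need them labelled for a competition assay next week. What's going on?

You've almost certainly knocked out the vector's receptor. SLC1A5 encodes ASCT2, which BaEV uses for entry. ASCT1 (SLC1A4) is often listed as a second receptor, but the human version lets in very little vector even when well expressed, so losing ASCT2 can cut the effective titre roughly a thousandfold. Two clones failing alongside 68% green parentals fits an entry block, and more vector or spinoculation won't rescue it usefully, since doubling the dose only got you to 0.4%.

Package the same GFP construct with VSV-G, which enters through the LDL receptor family, or borrow a ready-made prep to save three or four days. Avoid RD114, as it also needs ASCT2. Transduce parentals and both clones at about 30 to 40% confluence, trying MOIs of 0.3, 1 and 3 with 8 µg/ml polybrene. Change the medium next morning and read at 72 h. Similar percentages across the lines would show that the block is specific to the envelope. Sort from wells with comparable brightness and allow a few days' recovery. Book the sorter now, and start with enough cells that you won't need much expansion.

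If you can't get VSV-G in time, compete your green parentals against unlabelled knockouts. Sort the parentals to high purity first, or the negative 32% will be counted as knockouts. Include green versus unlabelled parentals to measure any cost of the label, and green parentals alone to track GFP loss. Measure the actual ratio on day zero and express later results relative to that. This is probably your safest route for next week.

If the knockouts themselves must carry the label, a CellTrace dye will cover roughly three or four days in cells this fast, ideally with a dye swap. Transiently expressing guide-resistant SLC1A5 before transduction should also restore entry, but is more work than changing envelopes.

I wouldn't sort and expand the rare green knockouts. At 0.2% positive and 50% recovery, collecting 100,000 means sorting 100 million cells. Settling for fewer would bottleneck the clones, and either way you could enrich for atypical cells, such as any with residual ASCT2, which could skew a glutamine experiment.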